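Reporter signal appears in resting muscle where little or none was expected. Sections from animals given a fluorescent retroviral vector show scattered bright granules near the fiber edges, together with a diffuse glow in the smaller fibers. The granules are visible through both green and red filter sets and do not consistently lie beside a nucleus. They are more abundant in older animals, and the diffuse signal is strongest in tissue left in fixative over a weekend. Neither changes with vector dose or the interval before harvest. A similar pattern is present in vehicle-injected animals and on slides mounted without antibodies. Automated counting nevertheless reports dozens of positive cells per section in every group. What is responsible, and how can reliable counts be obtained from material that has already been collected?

This is autofluorescence. The granules are almost certainly lipofuscin, which accumulates with age and emits across channels. The diffuse glow is fixative-induced fluorescence, adding to the natural background of small, mitochondria-rich fibers. The vehicle controls exclude the vector, and the antibody-free slides exclude nonspecific staining.

Use spare sections, or soak off the coverslips, and stain with an antibody against the reporter and a far-red secondary, where fixation background is lower. Include DAPI and laminin, plus Pax7 if you are counting satellite cells. Overfixed tissue may need citrate retrieval at pH 6. Quench lipofuscin with TrueBlack, or with 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes, although Sudan Black adds some far-red background. Test on a known positive first, since quenching can dim real signal.

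If restaining is impossible, use spectral unmixing, or reject objects that are bright in both green and red in your existing images.

Either way, make the software find nuclei first and score reporter signal around them. Set thresholds on vehicle controls matched for age and fixation, and check a subset by eye, blinded. True counts may be near zero, since most retroviral vectors need dividing cells. For future tissue, limit fixation to two to four hours.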